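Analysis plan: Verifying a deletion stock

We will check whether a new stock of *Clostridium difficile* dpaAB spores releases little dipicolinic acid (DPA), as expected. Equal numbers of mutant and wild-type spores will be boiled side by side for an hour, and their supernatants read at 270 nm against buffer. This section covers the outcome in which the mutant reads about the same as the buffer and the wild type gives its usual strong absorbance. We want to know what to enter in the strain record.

Accept the boiled readings and conclude that the mutant released little DPA. Unboiled controls and terbium fluorescence are needed to interpret a high A270 from such a mutant, because material other than DPA can make its spores appear to contain the compound. Here the mutant reads near the blank. Background can only add absorbance, so it cannot have produced that low value, and the strong wild-type reading shows that boiling and detection worked. For this outcome, we will run no further assay and enter "little DPA released on boiling" in the strain record.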